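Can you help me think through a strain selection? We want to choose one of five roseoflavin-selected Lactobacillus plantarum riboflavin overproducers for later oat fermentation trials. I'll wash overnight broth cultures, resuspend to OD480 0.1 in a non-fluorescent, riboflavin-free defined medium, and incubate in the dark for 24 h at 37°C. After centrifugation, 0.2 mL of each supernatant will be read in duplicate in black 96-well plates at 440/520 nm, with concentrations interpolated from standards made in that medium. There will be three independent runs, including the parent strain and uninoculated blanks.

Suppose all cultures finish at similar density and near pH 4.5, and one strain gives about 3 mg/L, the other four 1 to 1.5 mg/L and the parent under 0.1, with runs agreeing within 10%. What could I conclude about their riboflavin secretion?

Your top reading is about 8 µM riboflavin, which gives an absorbance of roughly 0.06 at 440 nm through a 0.2 mL well. Inner filtering is therefore only a few percent, and the standards share it. Acidification is also a small concern, because riboflavin fluorescence is nearly flat from about pH 4 to 8 and all cultures finish alike.

Other compounds in spent medium could add or quench signal. However, the parent, at similar density and pH, puts shared background below 0.1 mg/L, against a lead of at least 1.5 mg/L. Erasing that lead would require a large strain-specific signal or twofold differential quenching, both unlikely in such close relatives. FMN would be counted and FAD fluoresces weakly, so strictly you are measuring riboflavin equivalents, but these mutants should release mainly riboflavin.

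You can conclude that all five overproduce, and that the best releases about two to three times as much as the others and at least thirty times as much as the parent over 24 hours. That far exceeds your 10% variation and isn't explained by growth. Take that strain forward, and measure its yield afresh in oats.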